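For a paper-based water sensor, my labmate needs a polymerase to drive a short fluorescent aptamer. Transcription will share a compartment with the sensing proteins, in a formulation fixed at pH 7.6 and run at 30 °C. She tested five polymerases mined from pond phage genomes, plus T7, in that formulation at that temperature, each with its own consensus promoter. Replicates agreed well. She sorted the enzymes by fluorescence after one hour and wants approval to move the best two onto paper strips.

Her ranking answers the question she needs answered, and she can proceed.

A screen at one mildly alkaline pH becomes misleading when the aim is to find each new polymerase's best yield and the buffer is free to change. Some of these enzymes have a narrow optimum around 6.5 and look several times weaker under T7 conditions, so an open search should include 6.5 from the beginning.

Her sensor has to operate at 7.6, and she measured at 7.6. Whatever an enzyme might produce in acid would be unavailable on the strip, so an acidic series could not change her choice. Every well also shares the same pH, which lets her compare aptamer brightness directly.

She should subtract the no-enzyme blank, average the replicates and divide by the corrected T7 signal from the same formulation. A denaturing gel will confirm that the two leaders make a transcript of the expected size. They can then go onto paper, with the results recorded as performance at pH 7.6 and 30 °C.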